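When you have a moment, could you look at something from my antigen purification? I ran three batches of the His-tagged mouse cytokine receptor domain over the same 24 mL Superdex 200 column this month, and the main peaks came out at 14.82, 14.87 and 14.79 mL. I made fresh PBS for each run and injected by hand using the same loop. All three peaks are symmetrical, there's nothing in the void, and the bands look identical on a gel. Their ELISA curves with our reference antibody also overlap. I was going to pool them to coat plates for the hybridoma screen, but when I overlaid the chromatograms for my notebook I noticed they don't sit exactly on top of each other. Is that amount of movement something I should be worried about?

No, that's normal run-to-run variation, and you can go ahead and pool them. Your peaks span just 0.08 mL, about 0.3% of the column volume, which manual injection and fresh buffer can easily account for. A change such as dimerization would typically shift the peak by a milliliter or more.

Symmetrical peaks, an empty void, matching gels and overlapping ELISA curves are good evidence that the batches are equivalent.

Mix the pool gently, measure its A280, and freeze single-use aliquots at -80 °C so the whole screen uses one lot. For coating, 1 to 2 µg/mL in PBS overnight at 4 °C is a good start. If your immunogen also carried the His tag, counterscreen hits against an unrelated His-tagged protein to weed out tag binders.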